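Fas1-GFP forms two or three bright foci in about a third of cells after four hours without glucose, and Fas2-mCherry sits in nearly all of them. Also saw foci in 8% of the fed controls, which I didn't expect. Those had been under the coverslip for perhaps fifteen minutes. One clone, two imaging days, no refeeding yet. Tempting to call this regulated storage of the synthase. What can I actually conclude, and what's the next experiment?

You can conclude that the two tagged subunits colocalise in foci that are more frequent after glucose withdrawal in this clone. Storage is plausible, but requires reversibility and reuse. Colocalisation adds little, since Fas1 and Fas2 already share a complex.

Your fed cells probably ran short of glucose or oxygen under the coverslip. The tags could also encourage clustering, with six copies of each per synthase.

I would do refeeding next:

1. Immobilise cells in a concanavalin A coated glass-bottom dish with plenty of medium. Image fed cells immediately and at fifteen minutes, alongside a coverslip mount. Foci appearing only under the coverslip would explain your background.
2. Starve for four hours, restore 2% glucose and image every two to five minutes for an hour. Include 100 µg/mL cycloheximide at refeeding in a parallel dish. Foci dissolving while diffuse signal rises would indicate release of existing protein.
3. Repeat on three days with two more clones, scoring about 200 cells per condition blind. Include single-tagged strains, ideally with monomeric GFP. Two individually harmless tags occasionally impair a complex together, so also spot untagged, single-tagged and double-tagged cells on minimal medium with and without fatty acids. If only the double needs the supplement to grow well, image the subunits in separate strains, or move a tag and retest.

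Rapid dispersal regardless of tag, with stable full-length protein on a western, would justify "reversible sequestration". To claim storage, you would also want evidence that the enzyme remains active and helps recovery. If the foci persist, check Hsp104 colocalisation for aggregation.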